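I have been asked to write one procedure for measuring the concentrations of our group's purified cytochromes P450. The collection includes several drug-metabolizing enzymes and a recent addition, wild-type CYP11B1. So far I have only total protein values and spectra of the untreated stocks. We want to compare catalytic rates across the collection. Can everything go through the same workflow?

The standard CO difference assay assumes that dithionite reduces all the folded enzyme, and that assumption fails for CYP11B1, even with excess substrate. Its concentration will read low, flattering its rate in your comparison. Keep the standard assay for P450s that reduce fully, and write a separate branch for this one.

In that branch, supplement about 1 µM enzyme with 5 mM Cymal-5, omitting substrate. Reduce with fresh dithionite and collect absolute spectra before and after CO. Complete conversion gives a band near 448 nm, with neither a ferric peak near 392 nm nor a P420 bump. Once you see that, take the difference between the scans and divide ΔA450 − ΔA490 by 0.091 for cuvette µM at 1 cm. Correct for dilution, and never reuse this sample for kinetics.

Have users check another aliquot with 400 µM 11-deoxycorticosterone and no reductant, where A393 / 0.096 gives cuvette µM. This becomes the reported value whenever CO conversion is incomplete. It uses a general coefficient and may count inactive heme, so require purity and a full spin shift.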